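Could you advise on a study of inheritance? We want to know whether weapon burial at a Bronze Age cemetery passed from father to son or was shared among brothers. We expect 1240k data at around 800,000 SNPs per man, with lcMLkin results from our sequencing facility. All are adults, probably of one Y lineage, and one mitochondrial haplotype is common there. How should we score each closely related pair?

Watch the pairs for which age and both parental markers allow either answer, because a lone genome-wide estimate would then have the final say. An estimate that has strayed into another class looks just like those that belong there, and only a different view of the data can reveal it.

For men matching in both Y and mitochondrial type, that estimate is k0, the fraction of the genome they don't share by descent. For reasons not established, lcMLkin can put it high enough that father and son pass as brothers. You would count inheritance between generations as privilege within one.

Having over 500,000 SNPs doesn't prevent this, so examine the layout of sharing before scoring anyone. Run GLIMPSE on each man separately, then ancIBD, and compare the number and combined length of segments above 12 cM. Nearly complete sharing in very long segments indicates father and son, and about three quarters in more pieces indicates brothers. Next, trace mismatch along each chromosome, smoothing 1 Mb windows until the standard error is well under a quarter of the unrelated rate, b. Fathers and sons stay around 0.75b, while brothers also have long tracts at b and 0.5b. Follow these two results when they agree, and leave the remaining pairs unscored.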